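Bayesian gene-flow tests are meant to establish whether species have interbred. With weak flow and one sequence per species, several small species sets can agree decisively, yet support can vanish once more species are included, possibly because population sizes are poorly estimated.

Plankton ecologists infer feeding habits by matching RNA to a reference database. A seasonal change in diet can disappear with another database, probably because missing references resemble silent genes. Resampling the reads gives no warning. In both cases, the reassuring repeats share an influential analytical choice.

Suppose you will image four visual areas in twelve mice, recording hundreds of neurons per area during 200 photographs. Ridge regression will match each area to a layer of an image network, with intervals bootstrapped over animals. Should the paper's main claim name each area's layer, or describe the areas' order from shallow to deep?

Every bootstrap draw uses one definition of a match, so the intervals omit whatever that definition contributes. Your mice correspond to the resampled reads, and regression to the database. Regression can ignore network features that the brain lacks, whereas representational similarity analysis (RSA), which compares patterns of dissimilarity between stimuli, counts them against a layer. In human auditory fMRI, best layers replicate well within either metric but differ substantially between them. We suspect your named layers would likewise look too certain.

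Aim for the ordering, and test it under both regression and RSA. Correlate best-layer depths between the metrics, then between two sets of six mice within each. Much stronger agreement within metrics indicates a dependence that extra animals are unlikely to cure. Claim the order if both support it, and name a layer only where they coincide.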